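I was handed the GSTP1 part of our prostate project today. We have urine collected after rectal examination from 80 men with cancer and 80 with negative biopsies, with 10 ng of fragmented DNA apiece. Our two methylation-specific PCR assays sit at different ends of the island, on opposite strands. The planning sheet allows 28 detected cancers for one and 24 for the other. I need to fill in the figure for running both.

I am tempted to write 28, since it is one island. But tumor templates remain scarce even after the exam, and each assay draws on different molecules, so they should often catch different men. Independence gives 28 + 24 − (28 × 24)/80 = 43.6. Shared shedding warrants only a modest discount, so I will enter 28 + 0.7 × (43.6 − 28), or about 39 positive by either. False positives will also build up, so the controls get the same calculation. That 0.7 is weakly established, and I will check it against our first paired urine results.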